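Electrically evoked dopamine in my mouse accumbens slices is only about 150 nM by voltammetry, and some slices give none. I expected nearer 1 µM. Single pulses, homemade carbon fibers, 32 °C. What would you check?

I'd suspect fiber sensitivity or placement first, since 150 nM can be normal in shell. Test dorsal striatum in the same slice: around 1 µM there points to location.

If both are low, check these in order:

1. Try a fresh fiber with 50–100 µm exposed. Cycle from −0.4 to +1.3 V at 400 V/s and 60 Hz for 15 minutes, then settle at 10 Hz. Calibrate with fresh 1 µM dopamine in ACSF.
2. Bury the tip 50–100 µm deep in core, 100–200 µm from the stimulator.
3. Check stimulator continuity and batteries, then try 100–600 µA, 0.2–1 ms pulses, three minutes apart.
4. Allow an hour's recovery and perfuse at 2 ml/min. Single-pulse release depends heavily on healthy cholinergic interneurons, so try NMDG recovery if signals stay small.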